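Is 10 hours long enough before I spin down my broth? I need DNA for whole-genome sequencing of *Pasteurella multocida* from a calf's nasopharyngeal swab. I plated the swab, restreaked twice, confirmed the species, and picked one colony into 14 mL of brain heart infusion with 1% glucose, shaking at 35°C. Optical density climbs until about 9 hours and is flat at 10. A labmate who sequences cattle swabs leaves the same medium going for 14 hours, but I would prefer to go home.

Harvest at 10 hours and extract as usual. Your optical density curve is the right guide for this culture.

A longer incubation makes sense when a whole swab goes into the broth. Several species then grow on different schedules, and turbidity or total 16S mostly follows the abundant ones. A minority member such as *Histophilus somni* or *P. multocida* can keep increasing for hours after the total levels off. In that setting, people need species-specific qPCR curves from known-positive swabs to pick a harvest time, which may well be why your labmate waits until 14 hours.

You started from a single, twice-restreaked colony. With one species in the tube, total growth is your target's growth, and there is no other population to conceal a late rise. Four more hours in stationary phase are unlikely to add much DNA.

Pellet the volume your extraction kit recommends, remove the supernatant, and either extract or freeze the pellet. Streak your routine purity plate, and check DNA concentration and integrity before making the library.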